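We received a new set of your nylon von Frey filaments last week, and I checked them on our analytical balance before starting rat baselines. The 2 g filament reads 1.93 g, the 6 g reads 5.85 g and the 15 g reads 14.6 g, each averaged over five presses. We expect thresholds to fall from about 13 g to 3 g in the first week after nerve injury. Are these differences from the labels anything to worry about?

No, those readings are fine. They are only 2.5 to 3.5% below the labels, which is ordinary for nylon filaments, whose force varies a little with humidity, temperature and how you press. That is also far smaller than the step between neighboring filaments, let alone a fall from 13 g to 3 g.

Go ahead with your baselines using the labeled values, and keep the same set throughout. Save these readings so you can compare them at the end of the study, or sooner if a filament gets kinked.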